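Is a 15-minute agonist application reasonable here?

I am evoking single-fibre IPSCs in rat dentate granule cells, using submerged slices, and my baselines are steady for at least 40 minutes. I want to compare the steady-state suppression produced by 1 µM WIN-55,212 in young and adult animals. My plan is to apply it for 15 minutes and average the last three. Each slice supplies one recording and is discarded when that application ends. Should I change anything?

Best answer: Keep your plan. WIN's poor washout after long exposures causes trouble when the same input must return to baseline for another drug test. In that case, a 2-minute pulse under fast, warm perfusion can classify the input and still wash out. Your recordings end in WIN, so lingering drug has no later measurement to affect. You also want steady-state suppression, which a short pulse would probably underestimate. Apply it for the full 15 minutes, confirm the plateau, and divide the final mean by the baseline mean, including failures in both.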